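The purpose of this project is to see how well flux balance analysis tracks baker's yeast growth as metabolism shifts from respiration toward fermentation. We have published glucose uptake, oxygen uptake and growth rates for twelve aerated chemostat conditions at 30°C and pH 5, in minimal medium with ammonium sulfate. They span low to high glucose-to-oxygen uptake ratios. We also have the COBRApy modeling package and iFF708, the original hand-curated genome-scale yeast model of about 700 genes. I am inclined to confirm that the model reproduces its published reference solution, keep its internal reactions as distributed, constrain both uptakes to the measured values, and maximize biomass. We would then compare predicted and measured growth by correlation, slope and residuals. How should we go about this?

Fixing both uptakes matters here, because biomass maximization with unlimited oxygen generally favors respiration and misses yeast's aerobic fermentation. Does that weakness affect this plan? Measured oxygen uptake limits how much NADH can be reoxidized by respiration. As glucose uptake rises relative to oxygen, the surplus must be fermented, yielding only two ATP per glucose, so predicted biomass yield falls. The model is given the cause of the shift and asked for the resulting growth, which suits the stated purpose.

Is the comparison circular, then? In a steady chemostat, growth equals the dilution rate, and specific uptake is calculated using that rate, so some correlation is built in. However, the model never receives the measured biomass yield as a constraint. It has to produce that from stoichiometry and energy costs. A wrong yield would distort the slope, and a failure specific to fermentation would appear in the residuals. Both are already being examined.

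Is iFF708 too old or small? Growth on glucose and ammonium depends mainly on glycolysis, respiration, fermentation and precursor synthesis, all of which it contains. Its biomass composition and maintenance costs are approximations, but they suit ordinary yeast cultures like these, and their adequacy is part of what is being tested. Sterol and unsaturated fatty acid supplements would matter without oxygen, but these cultures are aerated.

Could importing an older model change its behavior? Misread bounds, exchange directions or the wrong objective could certainly distort growth. Such errors should also disturb the published reference solution, though, and reproducing it is already the first step.

I am fairly confident that the plan is sound, and I would go ahead with it. Reproduce the reference solution, keep the internal reactions as distributed, constrain glucose and oxygen uptake for each of the twelve conditions in the stated minimal medium, and maximize biomass. Then compare predicted with measured growth by correlation, slope and residuals across the range of uptake ratios.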